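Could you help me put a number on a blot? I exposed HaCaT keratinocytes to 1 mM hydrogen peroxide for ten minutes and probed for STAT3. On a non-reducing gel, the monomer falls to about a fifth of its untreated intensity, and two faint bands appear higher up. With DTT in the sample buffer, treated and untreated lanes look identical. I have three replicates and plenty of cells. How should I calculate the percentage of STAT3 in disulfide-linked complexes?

The usual calculation counts all lost monomer as complex, which would give you 80% and could be far too high. Reversible oxidation may hide a protein from its antibody, so much of your STAT3 could still be at monomer size, undetected. Adding DTT before loading cannot tell you, because it both releases complexes and unmasks monomer. Band ratios within the non-reducing lane also miss anything hidden.

Separate first and reduce afterwards, using a diagonal gel:

1. Repeat the treatment, blocking free thiols with 100 mM N-ethylmaleimide (NEM) for five minutes before lysis.
2. Mix ladder into treated and untreated lysates, and run each slowly in duplicate non-reducing lanes. Blot one lane of each to obtain L, the fractional monomer loss.
3. Cut out the remaining lanes and incubate them in 500 mM DTT at 65 °C for 15 minutes. Titrate DTT until recovery plateaus, since insufficient reduction leaves protein hidden.
4. Lay each strip across a second gel, overlay reducing buffer, run, and blot. The ladder marks the diagonal.
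5. Measure D, the monomer spot on the diagonal, and C, the summed spots at that height originating from larger species. Use unsaturated signals on a common scale, even if faint spots need longer exposures.

The complex fraction is approximately C/(C + D). Subtracting it from L roughly estimates hidden monomer, provided untreated STAT3 was fully detectable monomer.

Confirm that reduced lysates still show equal total STAT3 and that the peroxiredoxin 1 dimer drops below the diagonal. Compare reduced samples with and without NEM, which can itself weaken antibody binding.

Call the result semiquantitative, because large complexes may enter gels poorly. Masking is inferred from qualitative evidence on one protein, so let your gel decide whether it applies here. Until then, report a reductant-reversible loss of monomer immunoreactivity and the appearance of larger species, without a percentage.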